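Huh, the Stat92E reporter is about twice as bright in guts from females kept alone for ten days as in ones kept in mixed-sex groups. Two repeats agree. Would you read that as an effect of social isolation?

Not yet, because living alone also changes mating, food condition and microbes, all of which can affect the gut. I would check these first:

1. The food is my first suspect. A lone female, especially a virgin, may sit on food that dries or grows a microbial film despite standard preservatives, probably for lack of larvae churning the surface, and gut stress readily activates JAK/STAT. Look for a glossy or slimy surface and change all vials daily. If film persists, try doubling Nipagin for every group, for example from 1.5 to 3 g/L, checking that the food stays clean and survival and egg laying remain normal.
2. Mating history may differ, since grouped females can remate, and mating alters gut growth and feeding. Mate all females together for two days, remove the males, and then assign housing randomly.
3. Brightness may reflect gut size or cell composition. Measure the same region with fixed settings, scoring both intensity per cell and the fraction of positive cells.

Next, compare single females, groups of ten females, and groups of five females with five males, each with daily changes and your usual schedule. Aim for fifteen guts per condition, scored blind, drawing grouped flies from at least three vials.

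If daily changes remove the difference, it is the vial environment. If female-only groups resemble singles on clean food, it is the males. If singles stay brighter than both groups on fresh, film-free food, isolation becomes plausible, and I would repeat it on antibiotics and confirm with Socs36E and upd3 qPCR.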